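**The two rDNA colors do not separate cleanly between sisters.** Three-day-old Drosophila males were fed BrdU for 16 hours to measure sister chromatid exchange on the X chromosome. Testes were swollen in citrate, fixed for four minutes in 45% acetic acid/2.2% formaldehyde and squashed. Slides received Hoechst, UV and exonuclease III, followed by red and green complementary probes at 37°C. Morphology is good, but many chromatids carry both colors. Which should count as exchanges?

**Likely cause:** Suspect the fixative before counting any. Even a short exposure to 45% acetic acid can make rDNA hybridize in the absence of BrdU. Acid-induced breaks probably give exonuclease III access to parental strands as well as new ones. The extra color can resemble an exchange or cover a real one, however good the morphology looks.

**Remedy:**

1. Mix 620 µL water, 250 µL 16% formaldehyde and 130 µL glacial acetic acid to obtain **13% acetic acid/4% formaldehyde**.
2. Dissect and swell fresh testes, then fix for 4–5 minutes. Refixing old slides will not repair their DNA.
3. Complete the remaining steps as before, including testes from males never fed BrdU.
4. If those controls hybridize, step the acid down further while keeping the spreads readable.

**Resume scoring when:** The controls are essentially dark, and labeled chromosomes without exchange have one red and one green sister.

**Caution:** The 13% concentration comes from bench experience, and the artifact has not been quantified. Rely on your own control to confirm that the change is sufficient.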